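A preparation that keeps one fraction reports only what that fraction collects. When short DNA strands are captured on magnetic beads at about 40% isopropanol, most below 40 nucleotides stay dissolved and are poured away, leaving less DNA and a bias toward long strands.

Likewise, when bacteria make two kinds of protein-shelled enzyme compartment, the standard purification for either can miss the other entirely, despite their similar sizes. The reason is unknown, but both methods can make plentiful material look scarce.

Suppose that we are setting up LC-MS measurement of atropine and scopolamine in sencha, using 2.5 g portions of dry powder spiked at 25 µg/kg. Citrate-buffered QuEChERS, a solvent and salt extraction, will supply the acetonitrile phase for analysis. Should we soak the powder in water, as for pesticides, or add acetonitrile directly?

Soaking creates a second liquid that nobody analyses, and whatever prefers it goes uncounted. Acetonitrile corresponds to the beads, and water to the liquid poured away. At citrate pH, both alkaloids are over 99% protonated, which probably holds them in the water. Hydration markedly shrinks their peaks, so low concentrations could escape detection. Start with acetonitrile alone.

1. Add labelled standards and 20 mL of acetonitrile, vortex, and shake for 30 minutes.
2. Add 1.6 g of citrate QuEChERS salts, vortex, centrifuge and clean up.
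3. Hydrate only if your own comparison supports it, judging by raw areas from blanks spiked before and after extraction.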